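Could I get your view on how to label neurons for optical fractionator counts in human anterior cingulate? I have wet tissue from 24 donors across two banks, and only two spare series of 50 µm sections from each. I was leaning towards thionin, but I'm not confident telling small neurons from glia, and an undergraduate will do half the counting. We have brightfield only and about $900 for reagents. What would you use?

I'd use NeuN with DAB, which is easier to count, provided it passes a pilot. Buy the mouse monoclonal Abcam ab104224, which can label cortical neurons after twenty years in formalin, with some fading. The rabbit monoclonal ab177487 works at one year but can be blank by five, mimicking neuron loss. Your budget should just cover one antibody, a detection kit and DAB.

1. Fixation effects vary between labs, so pilot the longest and shortest fixed tissue from each bank, outside your sampling region. Heat floating sections in tubes of 10 mM citrate, 0.05% Tween 20, pH 6, in boiling water for 20 minutes (try 80°C for 30 if fragile). Quench, block and start the primary at 1:5,000 for 18 hours at room temperature. Add a light Nissl counterstain. If obvious pyramidal neurons are unlabelled, or labelling fades in the middle of the section's depth, use thionin for everyone.

2. Stain one series and reserve the other. Mix banks in every batch, and match groups for fixation duration or include it as a covariate.

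3. Train together, then independently classify the same 200 cells, aiming for at least 90% agreement. Code the slides, balance each counter's donors by bank and diagnosis, and both count four donors spread through the study to catch drift.

4. Measure mounted thickness before setting the disector, since 50 µm sections often shrink to 20 µm or less. A 10 µm disector with 2 to 3 µm guard zones is a reasonable start. Aim for 200 to 300 neurons per donor in each region or layer you will report.

If you need thionin, pilot that too, since Nissl staining can also fade. Mount on gelatin-subbed slides, dry, defat and rehydrate, then try 0.1% thionin at about pH 4.5 for 5 to 10 minutes. Differentiate in 95% ethanol until chromatin is crisp.

Write down identification rules for use under a 100x oil objective. Small neurons have a rim of stained cytoplasm and a distinct nucleolus. Astrocytes have pale nuclei with almost no visible cytoplasm, oligodendrocytes have small, round, dark nuclei, and microglial nuclei are dark and elongated or irregular. García-Cabezas and colleagues (2016, Frontiers in Neuroanatomy) provide a useful illustrated decision scheme.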